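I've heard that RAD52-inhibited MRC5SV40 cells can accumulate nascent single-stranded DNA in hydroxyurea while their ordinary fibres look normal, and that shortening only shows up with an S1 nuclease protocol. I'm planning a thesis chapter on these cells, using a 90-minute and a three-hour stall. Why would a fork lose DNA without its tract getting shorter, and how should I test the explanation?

The effect is as you describe, and the MRE11 inhibitor mirin reverses both the extra native IdU staining and the shortening seen with the S1 protocol.

The probable explanation is fork reversal, which pairs the two labelled nascent strands. If MRE11 removes just one, its partner would keep the tract looking full length until S1 digests it. Alternatively, MRE11 could widen daughter-strand gaps, letting S1 cut the parental DNA opposite them. Even digestion is only the likely reason that the protocols disagree, since the cells are also permeabilised, warmed in acidic buffer, scraped and pelleted. That is the part you can test directly.

1. At each time point, set up control and 50 µM epigallocatechin cultures for direct spreading, mock digestion and S1 digestion. Include a matching set with 50 µM mirin.
2. Label, then stall in 2 mM hydroxyurea. Both your harvests fall within four hours, ahead of double-strand break accumulation.
3. Spread the direct set. Treat the rest for 5–10 minutes with 300 mM sucrose, 100 mM NaCl, 10 mM MOPS pH 7, 3 mM MgCl₂ and 0.5% Triton X-100.
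4. Wash with PBS and then pH 4.6 buffer containing 30 mM sodium acetate, 10 mM zinc acetate, 50 mM NaCl and 5% glycerol.
5. Hold at 37°C for 30 minutes in that buffer, with 20 U/mL S1 or, for the mock, no enzyme.
6. Wash with the same buffer, then with 0.1% BSA in PBS. Scrape, pellet and spread.

If inhibited tracts are shorter than controls in the mock but not in direct spreads, investigate handling. Read mirin rescue from the digested samples, since mirin shortens conventional tracts in these inhibited cells. If shortening requires S1 and mirin reverses it, write it up as MRE11-dependent, S1-sensitive DNA, and present reversed forks and gaps as candidate structures.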